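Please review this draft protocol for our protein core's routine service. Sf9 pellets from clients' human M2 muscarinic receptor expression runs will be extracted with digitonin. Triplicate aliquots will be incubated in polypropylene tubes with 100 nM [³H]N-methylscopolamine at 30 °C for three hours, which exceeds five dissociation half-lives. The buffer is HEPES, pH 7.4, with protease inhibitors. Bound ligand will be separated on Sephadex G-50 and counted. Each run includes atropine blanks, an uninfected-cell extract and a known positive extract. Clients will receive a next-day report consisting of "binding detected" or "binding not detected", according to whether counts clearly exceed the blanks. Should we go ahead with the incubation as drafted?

Your counter registers tritium that passes through G-50 in the excluded volume. Apart from receptor binding, that could come from free ligand breaking through, ligand carried by micelles or other proteins, or an endogenous binding site. The first two also appear in the atropine blanks, and the uninfected extract covers the third, so a false positive is well guarded against.

A false negative would require receptor that never bound ligand, lost it, or was hidden by background. At 100 nM, N-methylscopolamine is far above its nanomolar or lower Kd. Equilibration is always at least as fast as dissociation for simple binding, so your five half-lives are sufficient, and little should dissociate during a brief column run. This charged, hydrophilic ligand is unlikely to be depleted by polypropylene. The high concentration does raise the blank, but useful Sf9 expression is typically in the picomole per milligram range and should stand well clear of it.

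The most relevant concern is that solubilized receptor might unfold during three hours at 30 °C. However, digitonin preserves muscarinic binding particularly well, saturating antagonist occupies and stabilizes the receptor early in the incubation, and you have included protease inhibitors. Partial loss would matter if you were reporting receptor concentration, but it would rarely change a detected or not detected call. Wholesale loss caused by the incubation or a poor digitonin batch would show up in the positive extract. An unusually fragile client construct could behave differently, but nothing in your description suggests one, and your wording claims only that binding was not detected.

I see little risk that this incubation will give clients a misleading report, so go ahead as drafted.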